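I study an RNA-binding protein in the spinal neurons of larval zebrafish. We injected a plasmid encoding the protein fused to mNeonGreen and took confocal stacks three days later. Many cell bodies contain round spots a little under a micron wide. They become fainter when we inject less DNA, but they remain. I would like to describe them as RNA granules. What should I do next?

First find out whether the fluorophore makes those spots. Although monomeric in vitro, mNeonGreen alone forms largely immobile foci in C. elegans neuronal cell bodies, weakly even from one gene copy. Injecting less DNA or switching termini could therefore preserve an artefact. The evidence is limited to worm neurons, so test it in your fish.

1. Express unfused mNeonGreen from the same promoter. Compare spot size and frequency in unsaturated images, matching neuron type, age and expression.
2. Rebuild the fusion with monomeric EYFP, confirming the A206K substitution. This tag stays diffuse in worm neurons even when overexpressed, but image it alone in fish too. Avoid mCherry, which also aggregates.
3. Compare both fusions at similar, near-native levels, ideally as knock-ins, so that tag and dose are not confounded.
4. Stain for an established granule marker.

The first two steps matter most. Call the spots granules if they survive the swap, are absent with the tag alone and carry the marker. Until then, describe them as possible tag aggregates.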